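Fly geneticists use the driver VGAT-Gal4 to manipulate genes in neurons that release GABA. In larvae it is also active in insulin-producing cells, which regulate growth. A change in body size may thus be attributed to GABA neurons when other cells are responsible.

A standard antibody panel for dendritic cells has a comparable weakness. In marrow cultured with the growth factor FLT3L, it also captures precursors that take up far more antigen, and their appetite is ascribed to dendritic cells. Both tools are named for only part of what they mark.

**Worked case**

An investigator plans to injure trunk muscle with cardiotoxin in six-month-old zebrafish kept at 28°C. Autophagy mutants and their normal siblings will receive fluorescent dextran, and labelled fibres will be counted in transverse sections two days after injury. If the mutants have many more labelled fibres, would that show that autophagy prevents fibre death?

Once again, membership of a class rests on one label, used where its exclusivity is untested, so anything else it marks will be added to that class. Dextran corresponds to the driver or panel, and dead fibres to the intended cells. Living fibres with permeable membranes would be the unnoticed extras, making autophagy seem more important to survival than it is.

Mice give grounds for suspicion. When their autophagy is attenuated, cardiotoxin can leave most of a section with IgG uptake and internalised dystrophin, although many of those fibres apparently survive. Whether fish behave similarly needs checking.

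The investigator should score labelled fibres as leaky if they retain normal size, shape and peripheral nuclei and lack surrounding infiltrate, using uninjured fish of each genotype as references. A second group, sampled several days later, should show full-sized fibres in that region if they survived, and small regenerating ones if they died.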